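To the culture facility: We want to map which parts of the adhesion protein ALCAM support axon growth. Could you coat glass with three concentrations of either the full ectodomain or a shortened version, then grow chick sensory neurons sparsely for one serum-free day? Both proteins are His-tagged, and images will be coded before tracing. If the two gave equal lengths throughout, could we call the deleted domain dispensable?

Thanks for the request. Biased tracing is the usual objection, but coding the images deals with that. Our concern is that both proteins will be tested among cells that could provide a substitute. Wherever an input has a second source, losing the first makes little difference. Pharmacologists meet this when a sphingosine kinase inhibitor seems weak in ordinary serum, possibly because serum delivers the lipid that the enzyme would have made.

Here the second source would be adhesive material on the glass. A completely inactive fragment could then match the full protein, and you would write off a domain that matters.

So equal lengths would not settle it. Glass can support substantial attachment and outgrowth even in sparse, day-long cultures without serum, apparently because cells shed proteins onto it. Experience elsewhere is mixed, so we should include bare coverslips to check. For the comparison itself, we suggest gold-dot arrays at 30, 55, 70, 85 and 140 nm, with polyethylene glycol (PEG) covering the glass between dots. Put both tags at the membrane-proximal end, and bind each protein to nickel-loaded linkers on the gold, so that orientation and density match. Compare the two across spacings once PEG-only controls prove essentially free of cells.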